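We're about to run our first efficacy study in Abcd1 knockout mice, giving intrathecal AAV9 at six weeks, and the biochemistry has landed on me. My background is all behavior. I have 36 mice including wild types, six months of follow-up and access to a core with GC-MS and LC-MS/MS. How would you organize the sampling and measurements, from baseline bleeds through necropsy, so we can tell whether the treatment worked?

I'd make spinal cord total C26:0 your primary endpoint, with C26:0 lysophosphatidylcholine (C26:0-LPC) and transgene expression supporting it. These mice generally develop motor deficits well after a year, so your study will rest on biochemistry.

1. Allocate twelve each to wild-type vehicle, knockout vehicle and treated knockout, balancing litter and sex. Four groups of nine is better if you need two doses. Code samples for blinding.

2. Talk to the core now and pilot spare knockout and wild-type tissue. Request total C26:0, C24:0 and C22:0 by GC-MS and C26:0-LPC by LC-MS/MS, with deuterated standards. About 10 to 20 mg per assay is usually enough, and knockouts should be severalfold higher.

3. Bleed before dosing and at one, three and six months. Collect 50 to 75 µL into EDTA, make a dried blood spot for C26:0-LPC, and freeze the remaining plasma for antibodies. Blood levels may stay high despite successful cord correction.

4. At necropsy, take cardiac blood and perfuse with cold saline. In nine per group, snap-freeze cervical, thoracic and lumbar cord separately, since delivery varies along its length. Also freeze dorsal root ganglia, brain, adrenals, liver and heart. Divide tissue for lipids and expression before freezing in preweighed tubes, and store at minus 80 °C.

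5. Perfuse the other three with 4% paraformaldehyde for ABCD1 staining and pathology, including ganglia, liver and heart for toxicity.

6. Measure vector genomes by qPCR or ddPCR and ABCD1 by western blot. These distinguish a missed injection from an ineffective vector.

7. Randomize groups across assay batches with a pooled QC in each. Report C26:0 per tissue weight and as C26:0/C22:0.

Specify lumbar cord in treated versus vehicle knockouts as the main comparison, and report the percentage of the gap to wild type closed, with a confidence interval. Even a 20 to 30% reduction can be meaningful, because homogenates include many untransduced cells.

Analyze cord C26:0-LPC separately, since it is a small pool with its own turnover and may or may not follow total C26:0 in your model. If it stays high, check total C26:0 and ABCD1 in the same animals before concluding that treatment failed.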